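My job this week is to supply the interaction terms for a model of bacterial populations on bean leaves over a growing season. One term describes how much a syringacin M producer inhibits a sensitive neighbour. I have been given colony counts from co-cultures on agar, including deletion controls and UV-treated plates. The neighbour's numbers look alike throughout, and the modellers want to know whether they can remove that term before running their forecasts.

I cannot justify zero yet. Real leaves dry out, while these plates stayed moist, and even induced producers probably keep the protein inside. I need to dry established mixtures on discs to release it (4 hours, about 33% humidity), then regrow them unrinsed on fresh calcium overlay plates until 48 hours after spotting.

I will base the term on log10(neighbour CFU with mutant / neighbour CFU with producer), with undried discs alongside. If only dried mixtures show suppression, the model should tie inhibition to drying and rewetting. Field predictions remain tentative, since the evidence covers only discs and detached lesions.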